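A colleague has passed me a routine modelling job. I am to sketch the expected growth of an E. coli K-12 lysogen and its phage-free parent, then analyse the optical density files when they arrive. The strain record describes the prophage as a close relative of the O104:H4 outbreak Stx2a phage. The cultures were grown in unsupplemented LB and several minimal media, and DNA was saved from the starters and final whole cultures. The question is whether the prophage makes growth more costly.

I should sketch a crash for the lysogen in LB, and check for lysis before calling any shortfall metabolic. My two curves will overlap through exponential growth. Near the start of stationary phase the lysogen will turn downward, ending at roughly a tenth to three tenths of the parent's final OD.

Drawing a slightly lower plateau would assume that spontaneous induction is too rare to matter. With these phages it can apparently remove most of the culture, so that sketch could be severalfold too high. The forecast rests on limited evidence, and the trigger is unknown, so timing and depth must come from actual curves. I wouldn't transfer it to 933W, whose uninduced lysogens can release no detectable phage.

From the full 24 hours I need doubling time, peak, endpoint and the fraction lost, 1 − final/peak. For every medium I also need the change in phage copies per chromosome, 2^(−ΔΔCt), where ΔΔCt is the final Ct(phage) − Ct(reference) minus that same difference in the exponential starter.

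If OD falls while copies soar, I'll favour induction. Minimal-medium defects that don't follow copy increases would support a separate metabolic burden.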